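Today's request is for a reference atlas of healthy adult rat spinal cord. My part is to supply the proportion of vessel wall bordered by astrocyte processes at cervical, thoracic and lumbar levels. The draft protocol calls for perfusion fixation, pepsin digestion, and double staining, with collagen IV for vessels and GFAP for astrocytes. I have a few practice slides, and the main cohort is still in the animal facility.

My worry is the denominator. In similarly fixed rat brain, collagen IV often fades where GFAP wrapping is heaviest, even with pepsin. Losing those stretches would make my atlas values too low. I cannot assume cord behaves identically, so I will look using a separate vessel marker.

Mouse tissue offers two warnings: tomato lectin may leave gaps, and fluorescent gelatin may lower GFAP-positive area. I will require uninterrupted labeling inside GFAP sleeves and GFAP comparable to ordinarily fixed cord, then report the percentage of that marker's surface contacting GFAP.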